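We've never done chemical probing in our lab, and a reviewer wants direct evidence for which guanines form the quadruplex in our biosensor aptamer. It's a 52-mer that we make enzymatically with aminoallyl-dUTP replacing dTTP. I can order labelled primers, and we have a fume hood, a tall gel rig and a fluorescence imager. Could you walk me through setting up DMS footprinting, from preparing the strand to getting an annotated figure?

Compare potassium with lithium, looking for guanines protected only in potassium. Unlike thymine, aminoallyl-dU (X) gives bands in both DMS and formic acid reactions, so count it or you'll misnumber the guanines.

DMS is a volatile carcinogen, so arrange safety approval, suitable gloves and a sodium hydroxide waste quench, and use it and piperidine in the hood.

1. Extend a 5′-fluorescent primer with your aminoallyl-dUTP mix. Remove the template, for example by lambda exonuclease digestion of a phosphorylated template, then gel-purify and confirm binding.
2. Anneal 5 pmol in 100 µL of 20 mM lithium cacodylate, pH 7.2, with 100 mM KCl or LiCl, cooling slowly from 95 °C.
3. Add freshly diluted DMS to 0.2% for 1, 3 and 5 minutes at room temperature. Choose the time leaving 70 to 80% uncut.
4. Stop with 25 µL of 1.5 M sodium acetate and 1 M mercaptoethanol, add glycogen and ethanol-precipitate.
5. Heat in 100 µL of 1 M piperidine at 90 °C for 30 minutes. Dry, then dry twice from water.
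6. Run in formamide on a 15% urea gel beside untreated and piperidine-only lanes and a formic acid ladder of the same strand. A clean piperidine-only lane doesn't exclude X bands elsewhere.
7. Scan without saturation, subtract background and normalise to lane totals. Number upwards, 5′ to 3′, from a distinctive cluster, reading the ladder as A+G+X and DMS lanes as G+X. Primer thymines leave gaps.
8. Mark protected guanines and plot their potassium/lithium ratios from three repeats alongside. Label X bands separately, since they can resemble exposed guanines.

Practise on the unmodified oligo first. X band strength is uncertain, so use that pattern to check assignments. If protection is ambiguous, test G-to-A mutants by circular dichroism.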